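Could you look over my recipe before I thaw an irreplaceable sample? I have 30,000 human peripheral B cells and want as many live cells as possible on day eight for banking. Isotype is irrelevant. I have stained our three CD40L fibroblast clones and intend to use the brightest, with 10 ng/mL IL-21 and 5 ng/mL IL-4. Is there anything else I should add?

Pairing the strongest feeder with IL-4 is the customary choice, but it can give the fewest cells. Alongside IL-21, even 1 ng/mL IL-4 can reduce survival, and high CD40L aggravates the damage.

Since isotype is irrelevant, remove the IL-4 and keep your IL-21. The bright clone should then be fine, provided it does not secrete IL-4 itself. The evidence covers few feeder lines, so before thawing, grow spare donor cells with and without IL-4 and compare absolute live B-cell counts on day eight.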